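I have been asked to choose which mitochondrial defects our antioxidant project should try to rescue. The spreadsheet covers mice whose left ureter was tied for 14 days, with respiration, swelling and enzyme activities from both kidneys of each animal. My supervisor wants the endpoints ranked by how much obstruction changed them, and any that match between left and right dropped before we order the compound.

First I need a new cohort with concurrent sham-operated mice, so I can rank on obstructed minus sham. The right kidney has spent two weeks filtering extra blood and receiving the injured animal's circulating signals, and its mitochondria can be substantially impaired too. My spreadsheet gives only (obstructed − sham) − (right − sham), so shared damage cancels. An endpoint halved on both sides would rank last, although it might be our best target. Until the shams are measured, I will mark matching endpoints as unresolved and drop none.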